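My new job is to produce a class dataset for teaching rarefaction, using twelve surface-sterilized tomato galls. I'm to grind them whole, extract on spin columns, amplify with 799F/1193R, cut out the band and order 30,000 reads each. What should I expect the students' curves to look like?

I'll be sampling a trace population through a marker that its surroundings also carry. Whenever that happens, the surroundings can claim most of the draws, however generous the total seems.

Here that means tomato chloroplast and mitochondrial rRNA genes. These V5–V7 primers plus excision can exclude nearly all host reads in poplar and olive, yet gall libraries can remain over 90% host. I'd then have under 3,000 bacterial reads, while gall curves flatten near 10,000. The students' curves would stop while still climbing.

Since other labs' outcomes are mixed, I'll sequence a small pilot first. If host reads dominate, I'll add tomato-matched oligos with 3′ C3 spacers to the first PCR, blocking the rRNA genes of whichever organelles I find. Blocking both can yield around twenty times the bacterial share. I'll check three extracts each way, then order at least 10,000 reads divided by my lowest blocked bacterial fraction for each gall.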